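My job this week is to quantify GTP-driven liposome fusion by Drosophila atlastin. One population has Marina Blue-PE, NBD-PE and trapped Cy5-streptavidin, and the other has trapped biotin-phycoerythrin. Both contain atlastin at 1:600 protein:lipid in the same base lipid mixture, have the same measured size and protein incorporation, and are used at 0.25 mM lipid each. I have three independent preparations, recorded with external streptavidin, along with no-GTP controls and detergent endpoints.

Do I need another set of liposomes with the probes exchanged? That matters when the partners differ, as synaptobrevin and syntaxin-1–SNAP-25 liposomes do. There, one side might extract dyes or fuse repeatedly more than the other, so the amplitudes can depend on which side was labeled.

Here both partners have the same protein, at the same density, in the same lipids. Exchanging the probes would just recreate the two samples I already have. There is no second orientation to test, so I will proceed with the usual analysis.

I will compare each trace with its no-GTP control, subtract the baseline and normalize to detergent, using content endpoints measured without external streptavidin. For the lipid calibration, I will determine E = 1 − F/F₀ at several dye densities, with F and F₀ the dilution-corrected donor intensities before and after detergent. One round of equal-sized fusion from density x corresponds to [E(x) − E(x/2)]/E(x). I will confirm that the calibrated content signal rises too, then report the result with its spread across the three preparations.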